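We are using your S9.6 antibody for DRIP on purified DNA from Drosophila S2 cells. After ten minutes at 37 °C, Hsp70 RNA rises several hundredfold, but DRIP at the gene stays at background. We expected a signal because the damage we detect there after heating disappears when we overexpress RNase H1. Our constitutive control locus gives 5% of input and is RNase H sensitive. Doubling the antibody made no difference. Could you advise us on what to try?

The likeliest explanation is that hybrids form at Hsp70 but are lost before the immunoprecipitation. DRIP can miss hybrids at acutely induced genes, probably because they are too unstable to survive extraction. Your RNase H-sensitive 5% recovery cannot exclude that, but it shows that the antibody is working, so please return to the original amount.

I would try capturing them in the cells by ChIP for tagged, catalytically inactive RNase H1 (R-ChIP). Add 1% formaldehyde for ten minutes directly at the end of the heat shock, at 37 °C and before pelleting. Include heated empty-vector and hybrid-binding mutant controls, because highly transcribed genes are prone to nonspecific ChIP signal. Signal should rise on heating and exceed both controls and an intergenic region. Use percent input, since heat shock may repress your constitutive locus.

R-ChIP is indirect evidence of hybrids, and its advantage in S2 cells is uncertain, so keep troubleshooting DRIP alongside it. Hybrids can turn over within minutes, including during room temperature spins and washes. Try harvesting after 2, 5 and 10 minutes at temperature, diluting into ice-cold PBS, spinning briefly and lysing immediately in SDS and proteinase K. Short or supercoiling-dependent R-loops can also collapse during purification while your control survives. Keep lysis and digestion at or below 37 °C, avoid vortexing, and omit RNase A, which degrades hybrids at low salt.

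The second possibility is that your amplicon misses the hybrid. Test the promoter, gene body and region just beyond the polyadenylation site, checking that no amplicon spans a restriction site used in your digest. Also compare input Ct values before and after heating, relative to your control locus, since incompletely deproteinised, heavily transcribed DNA can be lost at the phenol interphase. I would run these checks now, as they need only your existing samples.

Finally, RNase H1 overexpression could suppress the damage indirectly, for example by reducing transcription. Confirm that Hsp70 induction is unchanged in those cells and that a catalytically inactive version fails to rescue.

For the next DRIP, compare your usual and rapid harvests, each with unheated and RNase H-treated controls. If possible, include cells depleted of RNase H1 and H2 by about four days of dsRNA treatment. A signal appearing with rapid harvest or depletion would point to fast turnover, but another negative would not rule out hybrids.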